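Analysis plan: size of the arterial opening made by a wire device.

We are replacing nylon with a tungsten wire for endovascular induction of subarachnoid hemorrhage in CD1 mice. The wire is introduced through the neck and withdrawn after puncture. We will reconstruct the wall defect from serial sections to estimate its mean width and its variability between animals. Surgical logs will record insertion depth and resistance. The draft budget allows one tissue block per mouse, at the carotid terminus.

Each block will begin at the inner opening of the carotid canal, with the artery cut flush under direct vision. It will include the whole intracranial internal carotid, a middle cerebral stump and the proximal anterior cerebral artery.

A terminus block could omit many defects. Nylon usually appears to exit proximally in C57Bl/6 mice, probably at the sharp bend inside the skull. CD1 arteries are straighter, yet perhaps half of tears may still be proximal. The evidence is sparse, does not separate strain from filament size and may not apply to wire.

We will therefore first map exits in freshly euthanized CD1 pilots. We will advance the wire about 2 mm beyond any resistance, leave it in place, ease the brain up and trace it from the canal. Resistance will not be taken as evidence of location.

Study blocks will be sectioned from the proximal end. Width will be measured only for breaches with intact vessel on both sides. Missing or truncated breaches will prompt examination of the skull base stump, and unresolved cases will be reported as missing.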